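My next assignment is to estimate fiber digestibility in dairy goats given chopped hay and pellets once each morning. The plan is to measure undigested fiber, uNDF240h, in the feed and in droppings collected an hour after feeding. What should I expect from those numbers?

One morning sample is customary, but it may misrepresent the day. In dairy cows fed a dry mixed ration each morning, this marker can cycle, and samples from the first four hours can underestimate digestibility. For goats, I should treat that as a risk, without assuming its size or direction. Extra animals would not fix a timing bias, and the provisional eight-hour sampling time for cows may not transfer. I will collect every 2 hours for 72 hours, pool by goat and day, and calculate digestibility from those pools.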